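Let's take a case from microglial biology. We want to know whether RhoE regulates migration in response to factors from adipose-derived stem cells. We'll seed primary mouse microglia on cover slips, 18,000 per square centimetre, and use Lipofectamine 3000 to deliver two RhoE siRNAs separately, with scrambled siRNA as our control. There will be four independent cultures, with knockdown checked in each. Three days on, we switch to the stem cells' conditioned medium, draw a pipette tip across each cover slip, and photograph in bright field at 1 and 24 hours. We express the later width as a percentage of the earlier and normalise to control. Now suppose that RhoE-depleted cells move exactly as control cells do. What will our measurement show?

We should see about the same closure in all three groups, so both RhoE siRNAs will give normalised values near 1, or 100% of control, within the scatter of our four cultures.

The gap narrows as microglia crawl into the cleared strip, and cells that move alike will cover the same distance between our two photographs. If, for illustration, a control scratch narrows from 600 to 360 µm, its remaining width is 60%. A comparable knockdown scratch will also reach about 60%, and dividing one by the other gives 1. Any stimulation by the conditioned medium is shared by all groups, as is exposure to Lipofectamine. Variation in the width left by the pipette tip adds noise without favouring a group.

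We might wonder whether losing RhoE could change closure through cell number, since a scratch can also fill by division. For that to matter, division would have to supply a substantial share of the cells entering the gap, or the knockdown would have to change the culture's density markedly beforehand. Primary microglia divide slowly compared with cell lines, and even with growth factors in the medium, our 23-hour window allows limited expansion. At our seeding density they are also roughly 75 µm apart, so they enter the gap as individual crawling cells, with little crowding behind them. A modest difference in number would barely move the edge we measure. Heavy cell loss could, but we have no particular reason to expect it, and it would be obvious beside the scratch in our photographs.

Our knockdown checks will therefore show reduced RhoE, while the scratches narrow to the same extent as with scrambled siRNA. We would read that as no detectable effect of RhoE depletion on microglial migration in this conditioned medium.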